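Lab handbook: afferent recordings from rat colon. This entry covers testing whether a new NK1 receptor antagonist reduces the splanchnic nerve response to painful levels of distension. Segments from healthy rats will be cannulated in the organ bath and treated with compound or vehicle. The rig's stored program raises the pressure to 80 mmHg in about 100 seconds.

1. Check the stimulus first. In healthy mouse colon, the NK1 blocker aprepitant has no detectable effect on such brief ramps, yet removes about a third of the response to slow filling to 120 mmHg. Whether rats behave similarly isn't established.
2. Compare aprepitant with vehicle on both the stored program and a slow, high-pressure ramp, because strong firing alone doesn't demonstrate substance P involvement. The mouse settings are 10 µM and 1 mL/h.
3. If only the slow ramp shows inhibition, the stored program misses NK1-dependent firing, so test your antagonist with slow filling.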